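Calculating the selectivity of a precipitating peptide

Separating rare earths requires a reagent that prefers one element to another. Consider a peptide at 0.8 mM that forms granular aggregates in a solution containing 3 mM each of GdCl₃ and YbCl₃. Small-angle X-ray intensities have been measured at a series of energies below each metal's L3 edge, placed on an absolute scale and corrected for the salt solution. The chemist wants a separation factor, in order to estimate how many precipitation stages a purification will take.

A separation factor describes binding only if it is built from bound amounts. Aggregates may also accumulate unbound chlorides, which the solution correction leaves behind. A homogeneous-sphere fit merges the two pools, so loadings can be roughly ten times too large and unselective salt can mask a real preference.

The particle is therefore modeled as a mixture of peptide–metal complex, peptide-free lanthanide chloride and water. Each solute has number density n = φdN_A/M, with formula mass M and adjustable volume fraction φ and density d. At each edge, the resonant metal's density is m = x·n_complex + n_salt, where n_salt refers to that metal's chloride. The nonresonant, cross and resonant terms are fitted jointly as Δρ²P, ΔρmP and m²P, where Δρ is the total electron contrast and P describes lognormal spheres.

Only the x values enter the separation factor:

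α = (x_Yb/x_Gd)/([Yb]_free/[Gd]_free).

The free concentrations come from the supernatant. Since scattering cannot uniquely apportion the metal, the range of x allowed by plausible densities and fractions must be carried into α. The approach is not widely validated, so stage counts should await ICP-OES and ultraviolet analysis of washed pellets.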